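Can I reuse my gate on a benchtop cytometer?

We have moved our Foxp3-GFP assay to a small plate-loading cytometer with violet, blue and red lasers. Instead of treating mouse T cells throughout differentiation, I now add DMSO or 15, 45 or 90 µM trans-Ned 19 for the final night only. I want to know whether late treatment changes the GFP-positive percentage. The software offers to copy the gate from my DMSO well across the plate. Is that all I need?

**Best answer:** Check before copying it. Trans-Ned 19 fluoresces and can add GFP-channel signal without a UV laser, pushing negative cells over a DMSO gate. The resulting false increase can be reproducible and dose dependent.

Add wells of GFP-negative T cells given DMSO and each concentration, with identical overnight exposure, washing and settings. Put a cutoff at each well's 99.5th percentile and use it only for reporter cells at that dose. The evidence comes from one laboratory, so let these wells decide for your machine. Share one gate only if they show no shift.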